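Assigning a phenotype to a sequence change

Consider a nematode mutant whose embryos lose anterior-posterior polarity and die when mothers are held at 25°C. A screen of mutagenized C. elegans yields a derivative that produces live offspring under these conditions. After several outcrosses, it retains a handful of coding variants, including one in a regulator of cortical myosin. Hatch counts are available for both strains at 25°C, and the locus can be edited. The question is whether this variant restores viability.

Hatching is a threshold outcome: an embryo with nearly enough function is scored as dead, just like one with none. A selected isolate may cross that threshold through several variants acting together. One real suppressor, moved into a clean background, can therefore appear inert at the screening temperature while rescuing clearly just half a degree lower.

Begin by constructing the strains. Install the variant in the unmutagenized parent, repair it in the isolate, and place it in wild type to detect any harm it causes.

Next comes the decisive step. Assay the parent at 0.5°C intervals below 25°C and locate the temperature at which survivors first appear. Here a slight improvement should translate into live larvae. Evidence on the frequency of hidden suppression and the cooling required is limited, so this boundary must be found for each mutant.

Specify the conditions before examining edited animals, covering the boundary, 25°C and all intervening steps. Include the parent and isolate alongside the edited strains throughout. Record temperature at plate level, standardize the stage and length of the shift, and report every condition.

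Express each mother's result as embryos hatched divided by embryos laid, and compare genotypes at the same temperature. When the variant itself lowers viability, judge the double mutant against the product of the single-mutant values. Thus 0.10 and 0.60 predict 0.06 in the absence of interaction.

Rescue lost upon repair shows that the variant is necessary in the isolate. Rescue by the installed variant only under milder conditions shows partial suppression, while superior hatching in the isolate points to background contributors. Rejection requires both that repair has no effect and that installation fails even near the boundary.

Verify rescue with independently edited lines and, where feasible, examine polarity itself. If the installed variant already equals the isolate at 25°C, causality can be established without the series.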